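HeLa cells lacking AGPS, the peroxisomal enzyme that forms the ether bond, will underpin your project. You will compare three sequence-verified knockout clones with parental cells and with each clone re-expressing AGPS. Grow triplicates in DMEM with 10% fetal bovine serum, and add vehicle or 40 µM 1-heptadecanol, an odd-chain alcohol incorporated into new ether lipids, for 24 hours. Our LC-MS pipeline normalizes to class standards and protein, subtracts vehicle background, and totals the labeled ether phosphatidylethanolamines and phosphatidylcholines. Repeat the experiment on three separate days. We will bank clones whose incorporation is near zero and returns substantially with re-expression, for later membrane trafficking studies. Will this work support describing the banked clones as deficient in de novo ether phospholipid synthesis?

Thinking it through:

What matters first is where heptadecanol enters the pathway. AGPS exchanges the acyl group of acyl-dihydroxyacetone phosphate for a fatty alcohol, so your label needs that very enzyme to become an ether-linked chain. It bypasses only the production of the alcohol, and therefore tests the step you have removed.

Some heptadecanol will instead be oxidized to heptadecanoic acid and used as an acyl chain. It could then enter existing ether lipids by remodeling, or produce diacyl lipids close in mass to ether species. Vehicle subtraction would not remove signals that depend on the label. However, these would add apparent incorporation to a knockout, so at worst you would reject a good clone. They would not create the near-zero result you require for banking.

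Serum also supplies ready-made ether lipids, which the knockouts may take up and remodel. Their membranes may therefore retain some, but salvage forms no new ether bonds, and naturally occurring odd-chain species appear in the vehicle samples as well. Your description concerns synthesis, so it holds even if the cells contain ether lipids from the medium.

A falsely low signal would be more serious. A clone might take up the alcohol poorly, or its lipids might be lost during extraction. Yet a clonal uptake defect should persist after AGPS is restored, while class standards and protein normalization account for analytical response and cell amount. Knockouts may also accumulate their own fatty alcohols and dilute the label, but 40 µM in the medium is a large supply, making dilution to near zero implausible. Substantial rescue in each of three sequence-verified clones, repeated on separate days, leaves little room for sporadic losses or off-target edits.

Yes, I am confident that clones meeting your two criteria can be described as deficient in de novo ether phospholipid synthesis. Go ahead with the experiment as designed and bank those that pass.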